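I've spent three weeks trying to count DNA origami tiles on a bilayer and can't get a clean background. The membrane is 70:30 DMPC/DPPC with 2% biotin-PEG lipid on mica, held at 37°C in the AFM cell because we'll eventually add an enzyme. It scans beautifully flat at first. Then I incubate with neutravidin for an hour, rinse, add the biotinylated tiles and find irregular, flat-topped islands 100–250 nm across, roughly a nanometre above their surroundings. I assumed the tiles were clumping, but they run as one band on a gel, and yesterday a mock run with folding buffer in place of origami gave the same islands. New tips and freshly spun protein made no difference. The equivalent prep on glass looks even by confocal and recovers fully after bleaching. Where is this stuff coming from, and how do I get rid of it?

My best bet is that the islands are gel-phase lipid domains brought on by the neutravidin. DMPC melts at about 24°C and DPPC at 41°C, and your bare mixture has coexisting phases at roughly 27–32°C. Binding protein to the anchors appears to raise that range, so a bilayer that scans flat at 37°C can develop domains once coated. Mica also raises and broadens the range, and the sample may be cooler than the heater reads, especially after a cool rinse. DPPC-rich domains stand about a nanometre proud. Confocal wouldn't resolve them, and the surrounding fluid would still recover after bleaching.

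Height alone doesn't prove they are gel, so image the islands while warming to 45–50°C. Domains should shrink and vanish, then return on cooling. Also scan just before and after adding neutravidin, and run a bilayer through the same timings and rinses without protein. If the islands survive heating and also appear on neutravidin-coated DMPC at 37°C, suspect protein clusters, although those usually stand several nanometres tall. In that case, cut the biotin lipid to 0.1–0.5% and incubate with about 10 µg/mL for 15 minutes.

If they melt, switch to DOPC or POPC with the same anchor, since both stay fluid throughout your handling. Tiles may then move too quickly to count, so scan faster or use DPPC alone as the host lipid, deposited at 55–60°C and cooled slowly, if your enzyme tolerates a gel membrane.

If you must keep these lipids, raise DMPC to 90% or more, prewarm every solution, measure the temperature in the liquid and rescan with neutravidin bound. Melting the domains before adding protein is unlikely to keep them away.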